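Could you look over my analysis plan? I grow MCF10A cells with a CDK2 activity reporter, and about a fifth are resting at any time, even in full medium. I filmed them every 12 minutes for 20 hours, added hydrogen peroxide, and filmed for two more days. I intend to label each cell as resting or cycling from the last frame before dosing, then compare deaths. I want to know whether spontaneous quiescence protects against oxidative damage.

Keep measuring the reporter after dosing, descendants included. Peroxide can drive many cycling cells into quiescence, and if they then survive well, they lift your cycling group's survival and hide the protection.

1. Treat each cell present at dosing as one lineage. It is already quiescent if CDK2 is low then, converting if it starts active and later goes low, and persistent if it stays active.
2. Count conversion when daughters hold a cytoplasmic-to-nuclear ratio at or below 0.5 from three hours after anaphase, or when the ratio falls below 0.6 without mitosis. Calibrate on untreated cells, settle how to handle mismatched sisters beforehand, and ignore drops just before death.
3. Plot three Kaplan–Meier curves, ending each lineage at its last death. Report class shares beside your planned comparison.
4. Converters had to live long enough to convert, so also classify living cells at a fixed time after most conversions and compare only later survival.
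5. Repeat with p21 knockouts, which lack spontaneous quiescence, in peroxide and vehicle. Extra deaths under stress support protection, although p21 has other functions.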